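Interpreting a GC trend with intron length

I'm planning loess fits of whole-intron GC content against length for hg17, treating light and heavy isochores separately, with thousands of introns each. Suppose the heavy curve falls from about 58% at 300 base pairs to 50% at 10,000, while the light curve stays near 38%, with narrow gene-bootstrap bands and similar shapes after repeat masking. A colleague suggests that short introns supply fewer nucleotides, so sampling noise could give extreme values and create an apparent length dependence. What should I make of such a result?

Your readout is simply the fraction of G and C bases in each intron, and loess estimates its mean at each length. If composition were unrelated to length, you would see a funnel of points, wide at the short end, around a flat line. Treating bases as independent gives a standard deviation of roughly 3 percentage points at 300 base pairs and 0.5 at 10,000. Correlation between bases widens that scatter, but does not shift its mean. With hundreds of short introns contributing locally, the error in the curve should be a fraction of a point, against an eight-point decline.

Noise could become bias if you assigned introns to heavy or light classes by their own GC, since short ones would cross the threshold by chance more often. That should also bend the light curve downward at short lengths, which you don't see. Assigning classes from large surrounding windows makes the effect negligible.

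The whole-intron figure also includes splice signals, which occupy more of a short intron. However, roughly 40 such bases in 300 would need to exceed the remaining sequence by about 60 GC points to explain the whole difference, which is impossible from a 50% baseline. They may contribute a little, and trimming the ends would show how much. Persistence after masking likewise argues against repeats being the main source.

I would read this as a real association: shorter introns are richer in GC within heavy isochores, with little dependence in light ones. Your colleague's mechanism explains greater scatter, but not the slope. The curves do not establish that length itself determines composition, since the GC-richest regions within the heavy class also tend to hold compact genes. If you want to pursue the cause, add flanking GC as a continuous covariate or compare introns within the same gene.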